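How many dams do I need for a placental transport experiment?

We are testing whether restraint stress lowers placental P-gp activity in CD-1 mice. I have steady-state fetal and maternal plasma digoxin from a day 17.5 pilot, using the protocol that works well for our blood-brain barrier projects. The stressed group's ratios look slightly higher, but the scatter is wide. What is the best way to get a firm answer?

Most people would add animals, but digoxin offers little signal here even when P-gp is absent. Unlike brain capillaries, mouse placenta has two syncytial layers with the transporter between them. Their gap junctions probably let narrow, poorly permeable drugs sidestep it.

Repeat the pilot with paclitaxel, which is wider and lipophilic and shifts severalfold when P-gp is lost. Infuse to a plateau, determine maternal and fetal binding in both groups by equilibrium dialysis, and compare unbound ratios. Evidence for the shortcut is indirect, so confirm responsiveness with an inhibitor arm.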